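Can a drug work and still fail its screen? Theileria parasites drive white blood cells to divide, so drugs against them are often judged by whether the cells stop. But some reduce the parasites while division continues, possibly because the survivors suffice to sustain it.

Now think of a protein summoned to mitochondria. We colour each differently and measure overlap. If the protein parks beside the mitochondria, we may conclude that it never came. Each measurement quietly asks for a second thing beyond the one we care about.

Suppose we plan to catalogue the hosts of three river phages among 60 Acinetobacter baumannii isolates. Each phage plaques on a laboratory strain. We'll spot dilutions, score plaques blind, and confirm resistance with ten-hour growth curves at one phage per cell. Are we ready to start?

Our curves resemble the drug screen, since they require the host population to falter. Our plaques resemble overlap, since they require a particular pattern in space. Replication can occur with neither, so we risk cataloguing hosts as resistant.

We need one more step. In this species, though we don't know why, phages can multiply in broth despite leaving lawns untouched or only cleared. Put every such pair into triplicate broths at about 10^4 PFU/ml, and grow for three days, diluting a hundredfold daily. Run known-host, phage-only and bacteria-only controls, and titre filtrates on the laboratory strain. Write "no infection detected" only where the phage vanishes while flourishing on its known host.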